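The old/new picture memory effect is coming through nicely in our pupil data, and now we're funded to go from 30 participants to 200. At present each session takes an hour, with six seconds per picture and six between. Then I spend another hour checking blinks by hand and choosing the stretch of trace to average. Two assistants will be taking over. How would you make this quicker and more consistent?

Automate the analysis first, and use one averaging window for everyone, since choosing by hand can bias the effect. Fix it from your existing 30 participants (perhaps 1 to 3 seconds) and preregister it.

Have one script pad blinks by 100 ms, interpolate gaps under 500 ms, subtract a 200 ms baseline and reject trials with over 25% missing. Check that it reproduces your result, then review only flagged sessions.

Next, try three seconds per picture and three between, halving the task time. Truncate your existing traces first, then pilot about six people to check memory accuracy and baseline recovery. Lengthen the gap if responses carry over.

Give the assistants a checklist covering lighting, calibration and instructions, supervise two sessions each, and have them check a quality plot after the practice trials.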